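A broken DNA end can go through a fluorescent tailing reaction and still show no signal. The tailing enzyme probably prefers the mixture's ordinary nucleotides to the bulky fluorescent ones, so that break is missed.

On test strips using the same antibody twice, extra detector can dim the result, probably by leaving the capture antibody nowhere to bind. Both failures suggest reagents contending unequally for limited places.

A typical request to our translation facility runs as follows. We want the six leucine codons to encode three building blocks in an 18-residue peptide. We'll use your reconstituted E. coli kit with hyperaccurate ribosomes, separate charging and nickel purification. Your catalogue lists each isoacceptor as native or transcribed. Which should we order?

Mixing grades could create another lopsided contest, in which the stronger reagent spills into the weaker one's place. Native tRNAs, like ordinary nucleotides or excess detector, have the upper hand, probably through their modifications. Transcripts could lose codons, giving you misplaced residues despite a healthy yield.

Order all five as transcripts. Swapping only the broad wobble readers leaves native invaders, and our ribosomes, which turn away third-position G:A pairs, still accept C:A. Before finalising your template, compete the tRNAs on each codon at about 5 µM apiece, equally charged with different leucine isotopologues, without free leucine or its synthetase. Assign codons to the winners, examining A-ending ones most closely, and confirm the product mass with your actual building blocks.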